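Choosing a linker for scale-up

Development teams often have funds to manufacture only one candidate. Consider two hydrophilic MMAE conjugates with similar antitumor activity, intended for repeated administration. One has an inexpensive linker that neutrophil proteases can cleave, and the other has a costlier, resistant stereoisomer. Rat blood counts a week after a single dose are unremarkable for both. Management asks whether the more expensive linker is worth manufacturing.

The purchasing decision needs evidence that this screen cannot supply. Early marrow suppression appears to be governed largely by hydrophobicity, so two hydrophilic candidates may both pass. Any benefit of protease resistance is expected later, as injury accumulates with the susceptible linker.

Before committing, put both linkers on one nontargeting antibody at about four drugs per molecule, and verify similar hydrophobicity, plasma binding and antibody exposure. Treat groups of five or six rats intravenously with vehicle or 10 mg/kg of conjugate once weekly for four doses, beginning on day 1. Obtain predose neutrophil and reticulocyte counts on days 8 and 22, and final counts on day 29. At that point, score myeloid and erythroid cellularity in femur and sternum.

Greater late depletion with the cheaper linker favors paying for resistance. Healthy marrow in both groups weakens that argument. A wide early gap calls for rechecking binding and clearance, while severe depletion in both groups calls for a lower dose. This design has limited supporting evidence and does not address toxicity mediated by the eventual target.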